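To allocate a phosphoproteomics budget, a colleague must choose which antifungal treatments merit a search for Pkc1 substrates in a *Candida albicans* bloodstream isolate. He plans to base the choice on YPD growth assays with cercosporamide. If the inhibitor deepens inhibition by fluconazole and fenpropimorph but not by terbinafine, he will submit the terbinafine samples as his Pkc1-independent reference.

That reference could subtract the very signal he wants. Cercosporamide is known to give this pattern in one clinical isolate in YPD, where staurosporine potentiates all three drugs, and laboratory *PKC1* deletion strains are terbinafine-hypersensitive.

He should test 2 µg/mL terbinafine with and without 37.5 ng/mL staurosporine, including vehicle and inhibitor-only controls, and read OD600 after 48 hours in YPD at 30°C. Staurosporine's broad activity means that a firm assignment requires genetics. Meanwhile, terbinafine belongs among the candidate treatments, and he should withdraw it as the reference.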